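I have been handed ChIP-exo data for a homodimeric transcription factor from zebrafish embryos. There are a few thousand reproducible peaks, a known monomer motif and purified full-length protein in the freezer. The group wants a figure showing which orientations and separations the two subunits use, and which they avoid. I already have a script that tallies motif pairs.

Above all, I need to learn the tight sites as whole motifs, leaving both halves free to vary. At gaps of about 0–1 bp, one subunit may prefer entirely different bases. My script could then label the commonest arrangement as avoided, even with one mismatch allowed. Sharper peaks do not fix a search for the wrong sequence.

A few thousand peaks undersample long motifs, so I will request high-throughput SELEX on our protein with long random inserts. Each enriched seed and its single-mismatch neighbors will give me a matrix. I will scan at p = 0.00001 and divide hits in peaks by hits in shuffled peaks.

If one half looks unfamiliar, I will change its informative bases in the matrix and rescan. Matches should drop severalfold, or the ordinary half may explain the enrichment. I will also check whether the matrix improves precision–recall over the monomer alone, and run a gel shift against a single-site probe.

The evidence for such halves comes from plant MYBs, so ours may have none. Until I have checked, empty tight spacings get labeled "unresolved."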